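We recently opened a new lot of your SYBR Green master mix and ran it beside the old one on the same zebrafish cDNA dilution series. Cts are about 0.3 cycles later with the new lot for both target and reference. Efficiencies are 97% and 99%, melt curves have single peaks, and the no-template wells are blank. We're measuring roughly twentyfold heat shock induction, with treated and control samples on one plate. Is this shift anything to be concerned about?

No, a 0.3 cycle shift in both assays is ordinary variation between lots, and you can go ahead with the new one. Small differences in dye or passive reference concentration can change where curves cross the threshold without affecting amplification. Your efficiencies, single melt peaks and blank controls all show that the mix is performing properly.

Because target and reference moved together, the shift cancels when you calculate delta Ct. Your treated and control samples also share a plate, so both experience the same offset. For scale, twentyfold induction corresponds to about 4.3 cycles, and you should get the same fold change with either lot, within normal replicate scatter.

The one precaution is to keep each comparison within a single lot, so avoid finishing the old tube on controls and opening the new one for heat shocked samples. If you read quantities from a standard curve, run it with the same lot as the unknowns. If a study spans both lots, compare fold changes calculated within each plate, or include an aliquot of the same pooled cDNA on every plate as a calibrator.

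There is no need to change your primer concentrations or cycling conditions, or to repeat earlier experiments. Record both lot numbers and keep this comparison as your validation of the new lot.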